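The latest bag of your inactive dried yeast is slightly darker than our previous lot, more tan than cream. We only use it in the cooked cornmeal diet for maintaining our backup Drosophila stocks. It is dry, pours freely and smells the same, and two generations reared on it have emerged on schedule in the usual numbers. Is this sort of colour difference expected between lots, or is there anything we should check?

Yes, a shift from cream to tan is normal between lots of inactive dried yeast. The colour varies with the growth medium, often molasses, and with heating during inactivation and drying. Your bag is dry, pours freely and smells the same, and two generations emerging on time in the usual numbers is the most relevant test you could have done. There is nothing more you need to check, so carry on using it at the same rate.

Keep it tightly closed in a cool, dry place, and note the lot number and opening date in your food records. If a bag ever becomes damp or caked, shows mould, or smells musty or rancid, set it aside and send us the lot number.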